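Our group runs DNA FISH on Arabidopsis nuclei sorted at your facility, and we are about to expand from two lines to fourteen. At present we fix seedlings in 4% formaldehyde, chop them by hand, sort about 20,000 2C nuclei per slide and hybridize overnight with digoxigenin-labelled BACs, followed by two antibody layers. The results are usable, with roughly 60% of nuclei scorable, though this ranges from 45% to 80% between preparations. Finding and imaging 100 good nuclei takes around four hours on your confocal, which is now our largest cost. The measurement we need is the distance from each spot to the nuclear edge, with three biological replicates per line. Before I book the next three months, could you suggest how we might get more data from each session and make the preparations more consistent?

I would first cut the time spent searching on the confocal, since 42 preparations at your current rate would take about 170 hours. Sort the same number of nuclei into a spot 3 to 5 mm across, take a quick DAPI tile scan, and queue positions for automated, tightly cropped stacks. Start with a 63× oil objective, 80 nm pixels and 0.2 to 0.3 µm steps. Widefield with deconvolution is usually faster still and suits isolated nuclei, provided distances agree on a test slide.

For consistency, standardize seedling age, tissue mass and chopping time, and use fresh formaldehyde for a timed 20 minutes under vacuum. Fixation can suppress FISH signal, sometimes in just one genotype, so compare your 4% with 1% and 0.3% in both lines. Choose one concentration for the whole study that gives high, comparable detection and preserves nuclear shape, and record the detection rate in each new line. Make one probe batch for the whole study. Directly labelled BACs would remove the variable antibody steps, but keep digoxigenin if they prove too dim. Check each slide on an ordinary fluorescence microscope before paying for confocal time.

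Drying flattens nuclei and distorts edge distances, so monitor nuclear height and embed in acrylamide if it varies much. Correct chromatic shift with multicolour beads, normalize distances to nuclear size, and set scoring criteria that ignore spot position.

Book two pilot sessions with your existing lines before committing. Then spread each line's replicates across different days, with a reference line in every batch.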